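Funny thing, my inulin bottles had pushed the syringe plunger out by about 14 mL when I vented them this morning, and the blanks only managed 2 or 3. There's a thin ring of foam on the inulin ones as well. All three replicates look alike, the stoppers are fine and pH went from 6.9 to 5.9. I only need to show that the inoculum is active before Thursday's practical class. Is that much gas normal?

Yes, that's normal for inulin, which ferments quickly and makes plenty of gas. Around 14 mL against 2 or 3 in the blanks, a drop of one pH unit and three matching replicates show that your inoculum is active. The thin foam ring is just gas bubbling through a medium containing protein.

You don't need any more tests. For Thursday, prepare and store the inoculum the same way, using fresh material if this batch was fresh, since slurry loses activity in the fridge. If you keep these bottles incubating, vent them daily with eye protection on and a thumb over the plunger. Starting an inulin bottle and a blank on Wednesday will give the students a good plunger demonstration even if their own cultures are slow.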